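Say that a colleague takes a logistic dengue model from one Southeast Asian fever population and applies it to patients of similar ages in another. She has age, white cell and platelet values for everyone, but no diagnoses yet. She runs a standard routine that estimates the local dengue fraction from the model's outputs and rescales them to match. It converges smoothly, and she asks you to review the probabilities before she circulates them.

The probabilities should be treated as uncalibrated, as convergence does not show that the estimated fraction is right. The usual routine for this, expectation-maximisation, tends to overstate dengue prevalence in such transfers by roughly a fifth of its real value, with much larger errors at some sites. Substituting the mean prediction would reduce the overall bias without giving her a dependable figure for this site.

She needs confirmed local diagnoses. Prevalence measured across everyone being scored usually improves calibration. If she cannot test everyone, she should first try consecutive eligible patients, chosen without regard to score. About 400 give a margin of five percentage points.

With confirmed prevalence π and training prevalence t, she should replace each original prediction p with q:

logit(q) = logit(p) + logit(π) − logit(t), where logit(x) = ln[x/(1 − x)].

She should then compare calibration and cross-validated deviance (−2 × log-likelihood) in at least 100 consecutive diagnosed patients, leaving held-out patients out of each estimate of π. She should circulate the adjusted values only if their deviance is lower.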